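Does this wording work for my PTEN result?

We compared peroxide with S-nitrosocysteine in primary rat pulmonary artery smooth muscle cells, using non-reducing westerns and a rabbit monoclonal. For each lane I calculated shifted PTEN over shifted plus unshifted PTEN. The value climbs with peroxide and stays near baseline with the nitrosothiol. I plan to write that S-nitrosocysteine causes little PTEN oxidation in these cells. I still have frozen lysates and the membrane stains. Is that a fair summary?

A flat curve like yours can arise when oxidized PTEN stops binding the antibody well. Molecules leave the unshifted band without showing up in the shifted one, and your calculation describes only the visible remainder. Peroxide makes a detectable product, so it cannot reveal this problem.

Go back to the images and divide each unshifted band by its total-protein stain. With that value as R, calculate 100 × (1 − R_dose/R_untreated). If this loss rises with dose, hold off on your sentence.

Then thaw control and treated lysates, remove any excess alkylator, and incubate thirds with vehicle, 20 mM DTT or 20 mM ascorbate for half an hour at 25°C, protected from light. Finish with non-reducing buffer containing 100 mm maleimide made up as 100 mM, and compare on one gel. Signal that returns with DTT was oxidized protein escaping detection. No return with ascorbate, once validated on a known S-nitrosothiol, points toward a disulfide, which nitrosothiols readily form by reacting with thiols.

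Only one monoclonal is known to behave this way. If your two bands together equal the DTT signal at all doses, your original calculation stands.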